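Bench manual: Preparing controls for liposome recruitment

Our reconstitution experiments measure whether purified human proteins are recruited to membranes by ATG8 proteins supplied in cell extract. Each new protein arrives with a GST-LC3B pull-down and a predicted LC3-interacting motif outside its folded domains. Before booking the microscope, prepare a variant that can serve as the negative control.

1. Substitute alanine at core positions 0 and +3, because this often suffices.
2. Simultaneously delete −1 through +8, because neighboring residues may maintain contact. Evidence for these endpoints is limited, so adjust them if binding survives.
3. Assay both variants beside wild type on all six human ATG8s. A variant that fails on LC3B can still be recruited normally by other paralogs in the extract.
4. Label a tube "binding-deficient" only after every wild-type interaction drops sharply. Image both variants, and favor the substitutions if they qualify, since they disturb less.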